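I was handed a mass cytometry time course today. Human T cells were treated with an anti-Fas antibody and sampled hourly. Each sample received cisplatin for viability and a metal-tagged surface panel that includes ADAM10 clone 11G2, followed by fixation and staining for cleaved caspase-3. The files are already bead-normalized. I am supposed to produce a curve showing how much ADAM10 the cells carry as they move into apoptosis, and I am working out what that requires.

These counts arise only where antibody can bind. Apoptotic T cells can become nearly 11G2-negative while ADAM10-dependent shedding increases, probably because exposed phosphatidylserine draws the epitope against the membrane. Bead normalization cannot repair that, so I will label my curve "11G2 epitope accessibility."

For abundance, I need to sort intact cells by annexin V binding, surface-biotinylate equal numbers on ice, and probe the streptavidin pull-downs for mature ADAM10 on a denaturing blot. Masking remains an inference. A preserved band would support it, whereas a matching decline would support real loss.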